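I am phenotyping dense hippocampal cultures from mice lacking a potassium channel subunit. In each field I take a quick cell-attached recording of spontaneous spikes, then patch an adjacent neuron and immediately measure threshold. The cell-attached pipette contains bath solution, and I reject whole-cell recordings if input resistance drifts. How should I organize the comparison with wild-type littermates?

For both genotypes, leave 10 minutes (at least 5) between the latest seal or failed attempt and any measurement, including cell-attached counts. A pipette's mechanical disturbance can send a calcium wave through surrounding neurons, lowering responders' thresholds for minutes. You could mistake a different reaction to patching for a resting phenotype. Bath solution offers no protection, and your resistance criterion will pass affected cells.

This timing comes from rat cortical cultures, so verify it in yours. Track a rested neuron's threshold before sealing next door and 2, 5 and 10 minutes afterward.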